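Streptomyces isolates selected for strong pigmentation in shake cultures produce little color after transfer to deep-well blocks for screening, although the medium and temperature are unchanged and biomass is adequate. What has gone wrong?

The likeliest cause is poor oxygen transfer. Deep wells aerate badly at flask shaker settings, and Streptomyces pigment production often suffers before growth does. The possibilities, in order, are these:

- The wells are too full or mixing too slowly. Use 2 to 3 mL in 24-well square blocks, or 0.4 to 0.5 mL in 96-well square blocks, under breathable covers. Shake at about 300 rpm on a 25 to 50 mm orbit, or 800 to 1,000 rpm on a 3 mm orbit for 96 wells. Humidify to limit evaporation.
- The mycelium is forming dense pellets or wall growth, which alters secondary metabolism. If you see this, use a dispersed preculture and add one or two 3 mm glass beads per well.
- Production is delayed, because pigment usually appears as growth slows. Match the flask inoculum and incubate another three days.

To distinguish these, grow four strong producers at the current and reduced fills, with and without beads, alongside flasks from the same precultures. Check both broth and mycelium daily. Rescue by lower volume points to oxygen, rescue only with beads suggests clumping, and late color indicates timing.

If none works, screen on agar in 24-well plates or in 10 mL cultures in vented 50 mL tubes. Retest any isolates already scored as negative.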